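Whatever we disable in a cell may merely be turned down, and what is left can be enough to spoil a control.

Plant cells carrying an inducible gene for making the hormone auxin can express it slightly without inducer. That trickle already encourages them to grow into callus tissue, so induction, judged against this raised baseline, can look useless.

Likewise, a biotin-synthesis enzyme stripped of its catalytic serine can retain a trace of activity. Bacteria need so little biotin that the overproduced mutant keeps them growing, and the serine looks unnecessary. Each experiment relies on a zero that nobody has measured.

Exercise.

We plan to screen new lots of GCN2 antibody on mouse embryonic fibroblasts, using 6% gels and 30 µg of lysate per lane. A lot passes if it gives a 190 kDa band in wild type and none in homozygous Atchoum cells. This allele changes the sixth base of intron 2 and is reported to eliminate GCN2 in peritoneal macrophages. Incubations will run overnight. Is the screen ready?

Solution. The pass rule trusts a one-base change to remove a protein entirely. Small changes often let a process continue inefficiently. Here every coding exon survives, and a weakened splice site, like the uninduced promoter, may still deliver usable message. A good antibody would detect the product and be rejected as nonspecific.

The screen is not ready. Despite the macrophage report, Atchoum fibroblasts contain GCN2, with or without UV stimulation. Add fibroblasts with a validated deletion, such as that of exon 12, and run all three genotypes on one membrane. A band in all three suggests cross-reactivity. A band missing only from the deletion indicates real GCN2, so let that lane decide which lots pass.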